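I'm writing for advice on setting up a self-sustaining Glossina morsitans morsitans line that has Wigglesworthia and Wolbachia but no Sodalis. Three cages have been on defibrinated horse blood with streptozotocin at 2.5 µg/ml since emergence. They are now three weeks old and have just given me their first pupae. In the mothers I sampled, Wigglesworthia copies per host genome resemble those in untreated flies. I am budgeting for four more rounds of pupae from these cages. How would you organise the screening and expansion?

Early pupae and normal Wigglesworthia readings can both come from females that are becoming sterile. From 2.5 up to 20 µg/ml, this drug leaves the obligate symbiont intact but causes ovarian atrophy, and the loss of output shows only after the first cycle. Your four further rounds are unlikely to arrive.

Protect the pupae you have, then restart with newly emerged flies on 0.5 µg/ml, which allows repeated pregnancies while producing Sodalis-free progeny. Include it in each meal, roughly 48 hours apart, carrying on after mating at day three or four. Experience with this dose is confined to one colony, so verify that larvae per surviving female keep pace with untreated cages for two cycles or more.

Label all cohorts by cycle and choose founders by screening offspring, using exochitinase qPCR and microaerophilic culture with untreated positives. Check that host-normalised Wigglesworthia and Wolbachia match same-age controls. Expand by intercrossing cleared flies on unmedicated blood, testing their progeny and then sampling every two weeks.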